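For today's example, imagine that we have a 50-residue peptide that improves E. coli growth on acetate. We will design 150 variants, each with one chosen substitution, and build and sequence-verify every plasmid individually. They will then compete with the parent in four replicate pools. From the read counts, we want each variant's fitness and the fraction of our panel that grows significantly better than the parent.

Now, you may feel an urge to cluster these sequences, so recall when that is needed. In a library of long random peptides, supposedly independent draws can include near-identical relatives, and one family can fill about a fifth of the retained list. If those relatives have similar fitness, counting them separately repeats evidence about how often a random sequence works. There we make families the units.

But look at where our sequences come from. We choose each substitution, and we verify each plasmid before it enters the pool. The resemblance is deliberate, and each variant asks its own question about what a particular change does. Clustering would merge the entire panel into one family and erase the very differences we set out to measure. Our fraction is a statement about this panel.

So we proceed in the ordinary way. Match reads to the verified constructs, estimate each variant's fitness relative to the parent across the four pools, and test for improvement with the usual correction for multiple comparisons. Then count every variant once and divide the number that beat the parent by 150.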